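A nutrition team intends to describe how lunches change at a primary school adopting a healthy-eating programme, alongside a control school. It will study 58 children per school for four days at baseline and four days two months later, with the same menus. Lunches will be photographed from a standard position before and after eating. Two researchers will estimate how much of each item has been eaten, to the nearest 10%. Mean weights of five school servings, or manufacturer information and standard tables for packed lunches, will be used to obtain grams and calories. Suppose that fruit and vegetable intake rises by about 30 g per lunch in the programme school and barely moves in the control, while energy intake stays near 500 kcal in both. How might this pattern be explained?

The energy arithmetic comes first. Thirty grams of vegetables or fruit supplies roughly 5 to 20 kcal, which is only about 1 to 4% of a 500 kcal lunch. Such an addition could easily disappear within ordinary variation, or be offset by one small bite less of a richer food. The two findings are therefore compatible.

Scoring photographs involves judgement, and two researchers may rate the same plate differently. A disagreement of one 10% step on a portion of roughly 60 to 80 g amounts to 6 to 8 g, and random disagreements largely cancel over about 230 lunches per school in each period. To create a 30 g rise, scoring would have to shift by around 40 to 50% of a portion, specifically in the programme school at follow-up. That is implausible with standardised before-and-after photographs, and a coder who is consistently generous would have little effect on the change.

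Using mean serving weights also introduces error, since individual portions vary. With the same menus and conversions in both periods, however, this mostly adds scatter or a constant offset. The stable control school likewise argues against a shared seasonal or measurement effect, although one school per group cannot exclude some other local change.

The likeliest explanation is that children in the programme school really did eat more fruit and vegetables, a little over a third of an 80 g portion per lunch, plausibly because the programme encouraged them to take or finish what was offered, or prompted parents to pack more. Energy stayed near 500 kcal because these foods contribute few calories, perhaps with slight displacement of other items. The totals alone do not demonstrate displacement, but the item-level records can show whether other foods declined.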